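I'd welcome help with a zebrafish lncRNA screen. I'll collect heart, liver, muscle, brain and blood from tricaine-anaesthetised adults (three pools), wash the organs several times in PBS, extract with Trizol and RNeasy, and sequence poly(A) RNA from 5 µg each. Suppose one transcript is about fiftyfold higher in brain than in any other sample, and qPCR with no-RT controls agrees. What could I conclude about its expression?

Carry-over deserves the first look, because PBS removes surface blood but leaves some inside vessels, and zebrafish red cells are nucleated and contain RNA. However, contamination dilutes a transcript relative to its source. If blood, heart, liver or muscle supplied this one, that sample should be richer in it than brain, whereas each is at least fiftyfold poorer. An unsampled neighbour, such as pituitary or a scrap of eye, could contribute, but it would need very high expression and consistent inclusion across the pools. That is much less likely than expression in the brain itself. Carry-over matters more for the faint signals elsewhere, which could come from nerves or trace contamination.

The handling could also change the RNA. Tricaine blocks sodium channels, and anaesthesia, dissection and washing impose some hypoxia and stress. These can alter rapidly induced transcripts, but producing a fiftyfold difference from otherwise equal expression during a prompt dissection is implausible for a typical lncRNA. Cold PBS does little to RNA within intact cells, and Trizol stops both transcription and degradation.

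Extraction and selection are the remaining possible source of bias. Trizol can carry over genomic DNA, but the no-RT controls address that. RNeasy loses RNAs below about 200 nucleotides and poly(A) selection loses untailed ones, which limits what the screen finds without favouring one transcript fiftyfold in brain. Equal 5 µg inputs measure relative abundance, so abundant globin RNA can depress the blood value, but that cannot explain the gap against all three other organs.

The sound conclusion is that the transcript is expressed in adult brain and strongly enriched there, about fiftyfold, relative to the four other tissues sampled. The result does not establish absence from unsampled tissues or other stages, nor the cell type or function. In situ hybridisation would be the natural next step to locate it.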